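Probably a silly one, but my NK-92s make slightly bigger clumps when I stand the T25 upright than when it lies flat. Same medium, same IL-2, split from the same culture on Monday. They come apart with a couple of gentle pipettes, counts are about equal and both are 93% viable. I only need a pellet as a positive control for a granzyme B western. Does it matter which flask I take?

No, take whichever you like, or pool them for a bigger pellet. NK-92s normally grow in clumps, and standing the flask upright settles them onto a smaller area, so the clumps get a little larger. With matching counts and viability, both will have plenty of granzyme B.

Spin down one to two million cells at 300 g for five minutes, wash twice in cold PBS to remove serum, and freeze the pellet or lyse it with protease inhibitors. Start with only 5 to 10 µg of protein, since the band can be strong enough to swamp neighbouring lanes.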